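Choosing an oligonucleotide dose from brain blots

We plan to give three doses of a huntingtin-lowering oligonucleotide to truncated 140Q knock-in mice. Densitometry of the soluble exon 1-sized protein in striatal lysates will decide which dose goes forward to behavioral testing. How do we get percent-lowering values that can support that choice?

First secure a real band in vehicle-treated animals. In these mice, 1C2 misses the fragment even when it is present, so an empty lane cannot demonstrate lowering. Use mEM48, which reveals both soluble and aggregated forms. Collect tissue at two to four months, because aging also weakens the striatal band, and blot onto nitrocellulose, because PVDF can lose it. Labs get differing results and migration shifts with gel type, so confirm that your band matches an exon 1 control of equal repeat length and is absent from wild type. Then rank doses by that band's loading-normalized signal relative to vehicle.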